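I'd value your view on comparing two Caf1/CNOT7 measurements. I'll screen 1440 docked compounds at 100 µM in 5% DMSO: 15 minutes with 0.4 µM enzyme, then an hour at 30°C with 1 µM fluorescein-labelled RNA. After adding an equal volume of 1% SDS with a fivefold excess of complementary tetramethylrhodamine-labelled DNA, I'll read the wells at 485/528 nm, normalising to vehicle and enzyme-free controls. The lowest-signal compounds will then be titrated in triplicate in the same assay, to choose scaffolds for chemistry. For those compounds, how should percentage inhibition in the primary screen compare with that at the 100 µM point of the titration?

Deadenylation lets the RNA escape the quenching probe, so a low signal scores as inhibition. A compound that absorbs near 485 or 528 nm, or quenches fluorescein, would score too, and picking the darkest wells favours such compounds. Would that separate your two measurements, though? Both have 50 µM compound after stopping, in the same mixture, read with the same optics. Any quenching will be shared, so it cannot open a gap between them. It does mean that agreement won't prove enzyme inhibition, so before committing to chemistry, add each hit to an already stopped reaction and see whether the signal drops.

Enzyme, substrate, DMSO and timing also match. Choosing the extremes of 1440 readings captures some lucky noise, so the triplicates will drift slightly towards the mean, but with well-separated controls that is small beside strong inhibition.

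Percentage inhibition at the titration's 100 µM point should therefore be about the same as in the primary screen, on average a little lower.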